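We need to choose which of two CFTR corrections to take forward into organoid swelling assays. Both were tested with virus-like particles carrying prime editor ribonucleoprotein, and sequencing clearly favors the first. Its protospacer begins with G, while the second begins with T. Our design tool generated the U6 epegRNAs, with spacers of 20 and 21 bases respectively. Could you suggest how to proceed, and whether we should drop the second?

Keep both until you have retested the second with a 20-base spacer. Your tool evidently prepended a G. With the brief, guide-limited dose that particles deliver, this can cut editing about three- to fivefold, enough to reverse your ranking. Make one version beginning with the native T and another with G in place of that T, ensuring that cloning adds nothing. The gain is documented at few sites, so compare both with your existing guides using parallel preparations at matched, nonsaturating doses. Then rank the corrections by each one's best guide.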